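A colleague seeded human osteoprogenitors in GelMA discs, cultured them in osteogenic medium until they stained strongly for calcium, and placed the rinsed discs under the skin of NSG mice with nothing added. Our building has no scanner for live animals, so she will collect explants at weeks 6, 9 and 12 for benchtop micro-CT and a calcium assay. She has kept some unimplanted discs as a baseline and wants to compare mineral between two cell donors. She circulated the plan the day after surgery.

All three harvests may come too late. Without an osteoinductive factor such as BMP-2, mineral formed in culture can resorb under the skin. It is detectable in weeks 1–3 but may be gone from about week 5, so both donors could read near zero on either instrument. She should move the harvests to weeks 1, 2 and 3. Evidence for this timing is thin, so spare implants collected at weeks 4 and 5 would help check it against her baseline discs. A twelve-week comparison needs new implants given BMP-2 at surgery.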